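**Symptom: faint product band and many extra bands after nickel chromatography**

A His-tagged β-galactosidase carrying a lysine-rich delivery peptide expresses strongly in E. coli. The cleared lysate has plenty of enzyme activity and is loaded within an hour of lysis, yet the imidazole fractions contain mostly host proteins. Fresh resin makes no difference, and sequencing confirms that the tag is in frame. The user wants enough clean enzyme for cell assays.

**Likely cause.** Fusions with cationic peptides often escape into the flow-through and wash, leaving contaminants to dominate the eluate. The tag may be masked, although this is unproven. Prompt loading does not ensure capture, and harsher washing cannot recover enzyme that never bound.

**Remedy.** Treat the lysate with N-lauroylsarcosine (sarkosyl) before clarification.

1. Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. Add one volume of 2% sarkosyl in that buffer to nine volumes of unspun lysate.
3. Mix gently at room temperature for 15–18 hours.
4. Spin at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 and 0.22 µm membranes.
5. Load, wash with Tris and salt buffer, and run a gradient to 500 mM imidazole with 0.2% sarkosyl.
6. Dialyze into detergent-free buffer.

**Verification.** The enzyme should remain folded, but evidence covers few proteins. Blot the flow-through and wash from treated and untreated portions, and measure specific activity. If clipping appears, try shorter or colder incubation, though neither is validated.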